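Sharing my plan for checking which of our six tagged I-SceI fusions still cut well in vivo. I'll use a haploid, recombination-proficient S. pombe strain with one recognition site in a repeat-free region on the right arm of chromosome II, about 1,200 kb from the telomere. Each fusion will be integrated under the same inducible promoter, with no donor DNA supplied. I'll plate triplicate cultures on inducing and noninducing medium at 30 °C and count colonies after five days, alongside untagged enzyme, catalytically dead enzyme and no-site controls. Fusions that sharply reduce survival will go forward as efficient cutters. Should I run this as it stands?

Survival reports cutting only if a break usually prevents a colony, so I first want to know how these cells could escape. Fission yeast spends much of its cycle in G2, and a recombination-proficient cell can repair one broken chromatid from its sister. That restores the recognition site, however, leaving it open to another cut. With continued induction, an efficient enzyme should often cut both sisters and leave no intact template. Weak cutters may be tolerated, which suits a screen intended to pick strong ones.

Other escape routes look limited. A haploid has no homolog, no donor is supplied, and the repeat-free neighborhood makes single-strand annealing unlikely. Healing the break with a new telomere or circularizing the chromosome could matter near a chromosome end, but losing 1,200 kb would remove many essential genes. Imprecise end joining can destroy the site and produce resistant colonies, though I expect those to form a small background rather than conceal strong killing.

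Could a fusion kill without cutting the intended site? The no-site controls address toxicity and off-target cleavage, while the dead enzyme addresses effects of expression or binding alone. Integration under a common promoter limits copy-number differences. Tags may still alter abundance or nuclear entry, but those are legitimate parts of how well a fusion works in vivo. Slow induction or modest I-SceI activity could narrow the survival difference, and the untagged enzyme will show directly how much killing this system can deliver. Five days at 30 °C is a reasonable time for counting colonies.

I would run it as it stands. I am reasonably confident that a sharp, site-dependent fall in survival, comparable to that caused by the untagged enzyme, will identify the fusions worth taking forward.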